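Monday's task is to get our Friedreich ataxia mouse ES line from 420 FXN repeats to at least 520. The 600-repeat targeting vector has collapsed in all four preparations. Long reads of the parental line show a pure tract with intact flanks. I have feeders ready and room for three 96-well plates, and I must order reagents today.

I am ordering wild-type Cas9. D10A would spare the flanks, but I could fill all three plates without one expansion. I will complex 120 pmol of protein with 230 pmol of a guide cutting about 15 bp downstream, electroporate two million cells, and pick on day ten. Most tracts should survive unchanged, and perhaps 3% will gain the hundred or more copies I need. Support for that figure is sparse and other groups' results vary, so I will check plate one by PCR and long reads before trusting it.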